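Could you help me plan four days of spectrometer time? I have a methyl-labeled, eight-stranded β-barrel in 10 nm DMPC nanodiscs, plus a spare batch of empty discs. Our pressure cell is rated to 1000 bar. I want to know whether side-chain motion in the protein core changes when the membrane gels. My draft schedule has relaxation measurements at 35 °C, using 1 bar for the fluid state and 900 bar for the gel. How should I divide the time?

Move the experiment to about 25 °C, and spend the first day locating gelation in the protein sample itself. Even one small barrel can delay the transition by 600–650 bar, much as 10 °C of warming would. At 35 °C and 900 bar, empty discs would be mostly gel, but yours would probably remain fluid, leaving you comparing two fluid states.

1. Estimate the midpoint from P ≈ s(T − Tm) + ΔP. Use a slope s of 60 bar/°C, a protein-free melting temperature Tm of 25 °C and a protein offset ΔP of 600–650 bar.
2. Center that midpoint in your range. Working at 25 °C puts it near 600 bar, with loaded discs still starting fluid. At 35 °C it lies near 1250 bar, beyond your cell's rating.
3. Record one-dimensional proton spectra of both batches every 100 bar, equilibrating for 15 minutes per step. Find each sigmoidal inflection in acyl-chain intensity and subtract to get your offset. Cool if signals stay strong without an inflection, and warm if they start weak.
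4. Confirm that warming raises the inflection pressure and that a low-melting unsaturated analog of DMPC removes the inflection. A smooth decline does not establish gelation.
5. Divide the remaining time between pressures on either side of the loaded-disc transition. Describe the upper state as gelled outer lipids around a probably fluid-like layer. Simulations without a scaffold suggest that the inner two of roughly four lipid shells stay disordered, which NMR averaging cannot confirm.
6. Inspect the methyl spectra before fitting rates. Gelation can broaden lipid-facing methyls and give interior ones a second, slowly exchanging peak, so lost intensity may reflect population transfer.

The starting values rest on one protein, lipid and disc size and should not be extended beyond 25–35 °C. Your offset could differ even in sign, so let step 3 settle the schedule.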